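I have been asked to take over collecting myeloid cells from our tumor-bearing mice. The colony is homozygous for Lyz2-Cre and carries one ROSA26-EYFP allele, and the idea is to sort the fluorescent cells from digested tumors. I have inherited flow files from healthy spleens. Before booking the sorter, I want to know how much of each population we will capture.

Those spleen files could mislead me, because labeling can be far lower inside tumors, even with two Cre copies. I'll provisionally expect EYFP in a fifth of tumor neutrophils and half of tumor monocytes, macrophages and CD11b+ dendritic cells. These are mammary tumor estimates, and labs disagree, so I need a pilot. I'll gate each population by surface markers, then measure its positive fraction against a Cre-negative tumor-bearing mouse. I'll also take blood and lung. Lung neutrophils should label better, and almost complete alveolar macrophage labeling would show that the system works.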